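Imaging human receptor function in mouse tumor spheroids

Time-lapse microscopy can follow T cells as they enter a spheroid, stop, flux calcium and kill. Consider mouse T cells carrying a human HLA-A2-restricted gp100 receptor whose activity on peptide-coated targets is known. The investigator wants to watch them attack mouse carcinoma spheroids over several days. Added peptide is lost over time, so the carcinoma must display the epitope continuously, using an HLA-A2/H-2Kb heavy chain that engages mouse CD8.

Use a single-chain trimer containing human β2m, with the heavy chain's native tyrosine 84 preserved and H74L added (mature numbering). Place the epitope immediately after the human β2m leader. Connect it to mature human β2m through a cysteine-free glycine-serine linker of 15 residues, then to the anchored heavy chain through one of 20.

Mouse β2m seems the natural choice for a mouse cell, and Y84A or a disulfide trap is customary. In this chimera, however, either combination can abolish recognition. Under the microscope, T cells wandering past their targets could then be mistaken for evidence of tumor suppression.

Before growing spheroids, stain for human β2m and test killing and cytokine release in monolayers. Use pulsed cells with untethered heavy chain as the positive control, and an irrelevant-epitope trimer and a barely binding receptor to judge specificity. Repeat this for every epitope, since experience with the design is slight and its decisive feature is unidentified. If it fails, vary β2m and the groove separately. Tethered antigen reveals nothing about gp100 processing.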